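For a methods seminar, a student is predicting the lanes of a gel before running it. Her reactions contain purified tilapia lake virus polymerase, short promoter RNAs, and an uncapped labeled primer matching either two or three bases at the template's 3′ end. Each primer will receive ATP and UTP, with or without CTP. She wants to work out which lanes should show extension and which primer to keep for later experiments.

A band requires a properly seated primer. The protein fixes template base 2 in the incoming nucleotide site and pockets base 3. Two matches therefore fit, whereas three seat poorly despite their greater predicted stability. Without CTP, the poor fit can still yield some product. CTP pairs with base 2, so adding it probably excludes that primer. Binding alone would suffice, so no unprimed RNA need appear. It follows that the primer should end opposite base 2. Competition remains an inference, and she should confirm her choice with CTP present and then with all four NTPs.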